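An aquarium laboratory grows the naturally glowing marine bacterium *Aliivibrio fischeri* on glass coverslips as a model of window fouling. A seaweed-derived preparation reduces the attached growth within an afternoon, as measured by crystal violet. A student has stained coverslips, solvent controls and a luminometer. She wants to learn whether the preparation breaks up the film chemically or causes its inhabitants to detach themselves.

**Question 1. She considers halting metabolism with 0.1% sodium azide. Why might this mislead her, and how should she set the dose?**

A concentration that preserves a reagent may leave an established film able to respond. Active detachment would then be mistaken for chemical breakup. *Salmonella* films in weak broth need something like 6% (w/v) for 2 hours, but the evidence is slim and may not carry over to a marine species.

She should therefore make a 0.5–10% series in her assay medium, where 6% is 0.60 g in a final 10 mL. This is enough to be fatal, so weighing belongs in a fume hood. She then measures the glow of grown films every 15 minutes, preferably overnight, beside azide-free controls. The right treatment is the weakest and shortest that extinguishes the glow to background for the full test period.

**Question 2. How does she run the comparison once the dose is known?**

She pretreats the films and forms four sets. Two stay in undiluted treatment-strength azide, one with the preparation and one with solvent, because the arrest wears off without it. The other two receive the same additions in azide-free medium. Extra coverslips confirm that the preparation does not bring the glow back under azide.

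After 2 and 4 hours, she washes away the azide before any acid is used and stains the films. She subtracts clean-glass blanks and calculates the percentage left as 100 × preparation absorbance / matching solvent absorbance.

**Question 3. What can she conclude?**

Provided azide alone leaves the film in place, detachment that disappears during arrest and reappears after washout points to active cells. That recovery is the crucial control, because it shows that the film can still respond. Detachment without glow points to a metabolism-independent effect. If nothing detaches, she must test viability and the preparation on fresh films.

Darkness is only indirect evidence of low ATP, and the azide adds substantial salt. Viable counts and a control with equimolar added sodium chloride, 5.4% for 6% azide, strengthen her conclusion.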